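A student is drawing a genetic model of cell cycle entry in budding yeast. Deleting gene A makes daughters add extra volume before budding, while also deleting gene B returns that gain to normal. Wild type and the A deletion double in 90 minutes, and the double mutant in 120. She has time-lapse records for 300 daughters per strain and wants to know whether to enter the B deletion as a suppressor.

Such volume gains arise as a daughter grows at specific rate μ for a G1 lasting T minutes, giving ln(V_exit/V_birth) = μT. For a given birth size, T barely changes across doubling times of 86–124 minutes.

**Question 1. Does normal gain establish suppression?**

No. The double mutant grows at three quarters of the normal rate, so its G1 could be a third longer and still yield normal gain.

**Question 2. What should she calculate before drawing the model?**

She should compare durations, using daughters born 100 minutes or more before recording ended. For each pair of strains, she splits the overlap of their central 80% of birth sizes into ten equal-width bins, takes the difference in median T within each, and averages. Independent wild-type replicates show how large chance differences are.

**Question 3. What would justify calling it a suppressor?**

The double mutant must have a clearly shorter size-matched G1 than the A deletion. If the delay persists, slow growth merely hid it. This reading assumes that genetic and nutritional slowing act alike, and she should verify that wild-type timing holds on a carbon source giving 120-minute doubling.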